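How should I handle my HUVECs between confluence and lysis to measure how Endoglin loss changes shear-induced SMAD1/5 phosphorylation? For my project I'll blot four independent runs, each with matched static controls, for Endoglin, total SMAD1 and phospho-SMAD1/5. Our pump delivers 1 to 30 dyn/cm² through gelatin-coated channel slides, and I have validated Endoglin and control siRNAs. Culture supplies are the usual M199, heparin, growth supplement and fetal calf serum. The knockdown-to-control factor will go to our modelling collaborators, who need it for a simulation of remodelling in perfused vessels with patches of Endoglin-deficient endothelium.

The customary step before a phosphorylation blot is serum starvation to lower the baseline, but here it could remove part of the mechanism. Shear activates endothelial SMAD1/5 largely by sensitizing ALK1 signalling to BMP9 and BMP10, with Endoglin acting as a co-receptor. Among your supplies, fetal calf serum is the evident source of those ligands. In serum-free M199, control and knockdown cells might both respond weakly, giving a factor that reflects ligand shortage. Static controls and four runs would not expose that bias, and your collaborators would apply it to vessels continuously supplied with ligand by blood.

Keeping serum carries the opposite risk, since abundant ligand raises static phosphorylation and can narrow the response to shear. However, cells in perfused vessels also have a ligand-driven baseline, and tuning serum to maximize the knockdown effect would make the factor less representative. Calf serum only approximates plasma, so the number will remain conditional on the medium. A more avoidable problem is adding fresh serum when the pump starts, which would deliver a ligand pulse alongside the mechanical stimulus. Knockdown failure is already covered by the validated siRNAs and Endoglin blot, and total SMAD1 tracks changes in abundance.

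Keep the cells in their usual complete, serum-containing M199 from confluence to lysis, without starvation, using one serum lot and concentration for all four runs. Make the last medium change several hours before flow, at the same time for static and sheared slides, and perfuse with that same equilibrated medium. The duration should represent the vessel just as the medium does. Remodelling unfolds over days under continuous flow, whereas the first hour on a pump shows cells responding to an abrupt change. SMAD signalling induces its own inhibitors, and sustained shear alters gene expression, so the early effect of knockdown may not persist. That is enough to justify a long run, although it does not predict the result. As a matter of observation, so far limited to culture, Endoglin knockdown in rich medium can show no early effect and yet raise phospho-SMAD1/5 after a day.

Use 20 percent serum in that complete medium, and shear at 1 and 30 dyn/cm², reaching the higher value gradually over two to three hours in the long runs. Lyse separate slides and their static partners at 30 minutes and 24 hours, on ice with phosphatase inhibitors. Within each run, normalize phospho-SMAD1/5 to total SMAD1 and compare knockdown with control in each condition. Give the modellers the 24-hour ratios and their intervals as the factors, with static and early values for comparison.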